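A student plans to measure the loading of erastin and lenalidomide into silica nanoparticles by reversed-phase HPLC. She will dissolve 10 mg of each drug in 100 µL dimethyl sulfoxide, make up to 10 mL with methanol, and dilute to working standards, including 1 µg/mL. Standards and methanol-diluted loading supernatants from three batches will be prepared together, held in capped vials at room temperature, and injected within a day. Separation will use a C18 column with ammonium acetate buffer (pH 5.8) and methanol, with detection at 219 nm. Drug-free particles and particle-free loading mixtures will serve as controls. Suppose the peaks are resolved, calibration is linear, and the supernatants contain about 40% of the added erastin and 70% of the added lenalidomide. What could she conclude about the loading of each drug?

Let's imagine her loading figures proved wrong despite clean controls. Drug would have left the supernatant without ending up on the particles. Precipitation, sticking to tubes and breakdown in the loading solvent would all show in the particle-free mixtures, while drug-free particles would reveal interfering peaks.

Could we lose drug in the vials? Lenalidomide's glutarimide ring can open, especially in base, but a day in neutral methanol at room temperature should cost little. Standards and samples also age together, so shared losses largely cancel.

The step neither control sees is breakdown caused by the particles themselves. To explain the lenalidomide result, they would have to destroy nearly a third of it. That would take something like substantial leftover alkali, which is unlikely with washed silica, and we would probably see new peaks. Nothing described points that way.

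So we can take the depletion at face value: about 60% of the added erastin and 30% of the added lenalidomide were loaded, after allowing for dilution and confirming recovery in the particle-free controls. These are loading efficiencies measured by difference, covering both pore and surface binding. For loading content by weight, she multiplies each fraction by the drug mass added and divides by the loaded particle mass.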